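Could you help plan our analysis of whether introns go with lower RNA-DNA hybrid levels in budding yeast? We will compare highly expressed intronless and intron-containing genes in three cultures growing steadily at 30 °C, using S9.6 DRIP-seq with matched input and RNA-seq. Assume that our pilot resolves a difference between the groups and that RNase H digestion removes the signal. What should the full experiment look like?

Build it around DRIP-seq. I would question that choice for a blank at an abruptly induced gene. At HSP104 after a 15-minute heat shock, for example, DRIP shows no rise while crosslinked RNase H1 immunoprecipitation does. Your cells are in steady growth, and on your assumption DRIP already resolves the very contrast you want, with an RNase H-sensitive signal.

1. Harvest the three cultures at the same density and extract them together.
2. Sequence input, DRIP and RNase H-digested DRIP material from each.
3. Confirm recovery at a constitutive positive gene such as YEF3.
4. Calculate enrichment over input for each gene, and check that digestion lowers it.
5. Use the RNA-seq to match the groups for expression, and account for length and GC content, so that these are not mistaken for an intron effect.
6. Estimate the group difference in each culture and report its spread.

A tagged-enzyme strain would add work without solving any problem you have. Go ahead with DRIP-seq on all three cultures.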